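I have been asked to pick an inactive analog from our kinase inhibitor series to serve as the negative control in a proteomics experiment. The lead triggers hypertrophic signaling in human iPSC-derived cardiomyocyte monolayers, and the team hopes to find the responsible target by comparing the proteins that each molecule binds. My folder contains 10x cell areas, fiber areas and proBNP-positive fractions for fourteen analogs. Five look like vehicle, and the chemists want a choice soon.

The whole comparison rests on my control being inactive, which these images cannot establish. In these cells, an analog could triple NPPB mRNA while its morphology and proBNP staining stay at baseline. If I chose that one, it might bind the very target we want, and we would discard the answer as background.

I therefore need qPCR on all five candidates, alongside the lead. I will request cultures aged 30 days or more from four differentiations, dosed serum-free for 24 hours at nontoxic concentrations. Vehicle, endothelin-1 at 100 nM and bryostatin-1 at 10 nM go in every run, the last to show that I can see a modest response.

For NPPA and NPPB separately, I will subtract the averaged ACTB and 18S Cq, then subtract the matching vehicle value to obtain ΔΔCq. Fold change is 2^−ΔΔCq, with intervals calculated across differentiations.

An analog qualifies only if both positive controls work and both upper limits stay under our cutoff. I will pencil in 1.5-fold, which is unvalidated, and check it against vehicle scatter. Borderline candidates get repeated before proteomics starts.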